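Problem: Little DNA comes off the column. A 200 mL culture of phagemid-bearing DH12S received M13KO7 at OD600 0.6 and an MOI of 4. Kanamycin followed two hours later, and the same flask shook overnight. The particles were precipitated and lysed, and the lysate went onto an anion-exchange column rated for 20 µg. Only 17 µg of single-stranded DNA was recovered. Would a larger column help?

Yes, a larger column is the right first step. Poor yields in this system can begin in the flask, when helper is added to sparse cells or the culture is diluted afterward, because output follows the number of cells originally infected. This culture, however, was infected at OD600 0.6 in its final volume, so neither cause applies. Recovery close to the column's rating points to saturated resin.

Keep the culture conditions, including the helper dose. A good flask can supply over 300 µg, so choose a high-capacity midi or larger anion-exchange column whose rating covers that amount. If you saved the flow-through, load it onto the new, equilibrated column, then wash and elute as usual.

Laboratories report mixed results with these infection conditions, so confirm production before loading your next batch. Digest the particles from 1 mL of culture for an hour at 42 °C in 50 µL of TE with 0.1% SDS and 100 µg of proteinase K. A strong phagemid band on 0.7% agarose means you can proceed with purification.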